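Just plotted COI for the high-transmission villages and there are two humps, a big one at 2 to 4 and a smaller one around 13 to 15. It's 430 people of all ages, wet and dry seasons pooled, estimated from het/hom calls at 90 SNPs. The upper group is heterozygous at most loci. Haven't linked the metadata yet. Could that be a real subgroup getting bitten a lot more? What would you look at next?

Those could be truly complex infections, but I wouldn't trust a separate hump at 13 to 15 yet. Het/hom calls saturate: at a minor allele frequency of 0.3, you expect about 83% of loci to be heterozygous with five unrelated clones, 94% with eight and over 99% with fifteen. A few calls can therefore move an estimate a long way. THE REAL McCOIL's categorical method can overestimate moderately complex infections and underestimate the most complex, piling a smooth tail into a false hump about where yours is.

I'd check these in order.

1. Plot the fraction of heterozygous calls per sample. If it shows one hump with a tail, the estimator is probably creating the second. Two humps point to something in the samples or the assay.
2. Refit with different starting values and ceilings. If you used THE REAL McCOIL, its default start is 15, suspiciously close to your peak. Try M0 of 2, 8 and 20, and maxCOI of 25 and 40. If the hump moves or the intervals are very wide, those values aren't identified. Don't remove it with a tight ceiling, which would hide real complex infections here. Simulating a single skewed COI distribution through the same pipeline is a useful confirmation.
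3. Map the upper group by plate, well, extraction batch and read depth or parasite density, and inspect the blanks. Contamination or a permissive het threshold can make most loci look mixed. If the minor alleles sit just above the cutoff, recall them more strictly, and re-extract any suspect batch.
4. Link the metadata and model heterozygous fraction against age, season, village and recent treatment. Pooling alone could give two groups, since school-age children often carry the most clones. Heavier biting becomes more convincing if household clustering remains after adjustment and tracks net use, breeding sites or mosquito catches.
5. Retype about 20 upper-group and 20 lower-group samples from fresh extractions with microhaplotypes, or msp1 and msp2 if money is tight. The upper group should show clearly more alleles per locus. For falciparum, varcoding also suits very complex infections, though it tends to undercount.

Until then, I'd report the top end as a single category, such as more than five clones, and use the median, since the mean depends on those uncertain values.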